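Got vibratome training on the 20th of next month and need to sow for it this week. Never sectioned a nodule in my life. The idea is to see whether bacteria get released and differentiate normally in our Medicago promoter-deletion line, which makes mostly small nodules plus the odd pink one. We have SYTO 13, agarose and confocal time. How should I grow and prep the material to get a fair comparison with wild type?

Grow both genotypes side by side and compare nodules of the same age, keeping the mutant's small and pink ones separate. Aim for 21 to 28 days after inoculation on the 20th. Also inoculate a later wild-type batch 10 to 12 days beforehand, since its small nodules will help you distinguish defective from merely young.

1. Scarify and surface-sterilize the seed, chill it on water agar for two or three days, and germinate overnight. Allow 15 to 20 plants per genotype for each strain, plus wild type for practice.

2. Grow in washed sand and vermiculite with nitrogen-free feed, at about 22 °C with 16-hour days. After about a week, give each plant 1 mL of a highly compatible strain, such as Sinorhizobium medicae WSM419 for A17, at an OD600 of 0.05. A poorer partner such as S. meliloti 1021 can delay a weak mutant even when wild-type timing looks normal, which could pass for failed differentiation. If your usual strain is different, run it alongside in separate trays at the same density.

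3. Harvest into buffer on the day, leaving a little root as a handle. Count and photograph each nodule class, then take several of each from at least five plants, using the upper root to keep ages similar.

4. Blot the nodules dry so they won't pop out, and embed in 5 to 6% agarose cooled until just pourable. Lay them flat for longitudinal sections and cut at about 70 µm with a slow advance.

5. Stain in about 5 µM SYTO 13 for 15 to 20 minutes, rinse, and image with 488 nm excitation. Use central sections and matching settings, taking an overview and close-ups from tip to base.

Look just behind the meristem for release, then further back for cells packed with elongated bacteroids, roughly 5 to 10 µm long. Bacteria confined to infection threads suggest failed release, while released rods that stay 1 to 2 µm long suggest failed differentiation. SYTO 13 also stains plant nuclei and won't establish viability. Your line may or may not be sensitive to strain, so if you test only one, name it in your conclusion.

If the confocal slot is on another day, vacuum-infiltrate the nodules with 4% paraformaldehyde in PBS, fix overnight at 4 °C, and store in cold PBS. Cut your practice nodules first.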